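Block N-type calcium channels in a cortical neuron's dendrite, and calcium entry can go up. These channels switch on potassium channels that end the voltage spike, so the spike now widens and admits calcium by other routes. The drug has changed the stimulus along with the step under study.

Exercise

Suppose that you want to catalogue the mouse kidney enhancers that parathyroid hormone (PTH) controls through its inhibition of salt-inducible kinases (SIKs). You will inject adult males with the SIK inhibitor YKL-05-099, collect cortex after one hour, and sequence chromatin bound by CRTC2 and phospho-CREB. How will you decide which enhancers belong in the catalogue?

Solution

One step is being blocked while its input remains free to change. Whenever a blocker strengthens that input, parallel routes respond too. PTH corresponds to the spike, and CREB phosphorylation to the other calcium routes, so the catalogue could gain enhancers that renal SIKs don't control.

YKL-05-099 can raise serum PTH, which probably explains why it can lift phospho-CREB at Cyp27b1 enhancers as much as the hormone does. SK-124, an unrelated inhibitor, can recruit CRTC2 there without either rise. Reports on PTH vary, and other loci need their own test.

Compare both inhibitors with their vehicles and with injected PTH, harvesting the hormone group at 30 minutes. Follow serum PTH and the opposing hormone FGF23 for 24 hours, starting at 30 minutes and including the harvest time. List enhancers that respond to PTH and to both drugs, and flag as probably indirect those responding only to PTH and a drug that raises it.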